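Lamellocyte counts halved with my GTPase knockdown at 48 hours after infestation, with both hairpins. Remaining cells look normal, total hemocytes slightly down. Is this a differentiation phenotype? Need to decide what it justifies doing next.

Possibly, but so far you have shown fewer circulating lamellocytes. Two independent hairpins make an off-target effect unlikely, and reduced differentiation is my best bet, since lamellocytes fell much more than total hemocytes. The main alternatives are a delayed response, cells sticking to the egg or tissues, and lamellocyte death. That justifies one focused experiment before any mechanistic work.

First check that the lamellocyte fraction falls per larva, and whether their loss alone explains the lower total. Then repeat with both hairpins and a control hairpin at 24, 48 and 72 hours, using about 15 confirmed parasitized larvae per group across three crosses. Score with Atilla/L1 or msn-mCherry, because a GTPase knockdown could leave lamellocytes too small to recognize by shape. Inspect the egg and lymph gland in the same animals.

Fewer marker-positive cells everywhere, from early on, supports a differentiation defect, while catching up by 72 hours means delay. Normal marker counts with fewer large cells point to spreading, and heavily coated eggs suggest redistribution. If counts rise and then fall, stain for cleaved Dcp-1. Include uninfested larvae to check for a smaller starting pool.

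If the deficit holds, confirm it with a mutant or RNAi-resistant rescue, and score encapsulation to see whether it matters to the animal. If your driver acts in both progenitors and lamellocytes, as Tep4-Gal4 does, retest with a later one such as msnF9-Gal4. Normal counts would then suggest an early requirement, provided the later driver still depletes the protein.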